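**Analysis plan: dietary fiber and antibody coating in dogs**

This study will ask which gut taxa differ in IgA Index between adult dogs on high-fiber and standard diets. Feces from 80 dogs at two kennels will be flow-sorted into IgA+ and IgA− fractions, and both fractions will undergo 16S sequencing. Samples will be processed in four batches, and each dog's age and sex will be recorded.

We will record the raw read imbalance between each dog's fractions, test it, and model it alongside batch. In flow-sorted stool from young children, sequenced by V4 MiSeq and processed with DADA2, the overall index profile varies with this imbalance despite equal rarefaction. Depth itself may not be responsible, and dogs may behave differently, so we will check before relying on rarefaction alone.

1. We will calculate rel_depth = log2(IgA+ reads / IgA− reads) from raw counts and plot it by diet and batch. If the diets barely overlap, we will describe their comparison as confounded.

2. Each fraction will be rarefied to 5,000 reads. After adding 0.0000001 to each taxon's relative abundances, pos and neg, we will compute index = −(log pos − log neg) / (log pos + log neg). Taxa missing from 75% or more of the samples in any batch will be excluded.

3. PERMANOVA on Euclidean distances between profiles will test rel_depth and batch. We will not assume that ComBat or percentile normalization removes batch differences.

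4. Each taxon will be fitted as index ~ diet + rel_depth + batch + kennel + age + sex, with false discovery rate control. We will then refit without rel_depth, because the adjustment is not an established gain in accuracy and could absorb true coating differences.

5. Hits will be bootstrapped and checked for a consistent direction across batches.

Where a conclusion hinges on adjustment, we will select deep, balanced pairs and thin one fraction's raw reads to the imbalances in our data, staying above the rarefaction depth. We will then repeat the pipeline from denoising. A shift exceeding the noise of repeated rarefaction will prompt us to see whether equalizing reads before denoising removes it. Otherwise, we will inspect batch, biomass, blanks and IgA+ percentage before trusting the adjusted estimate.

The final report will include the raw read counts and both sets of diet estimates.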